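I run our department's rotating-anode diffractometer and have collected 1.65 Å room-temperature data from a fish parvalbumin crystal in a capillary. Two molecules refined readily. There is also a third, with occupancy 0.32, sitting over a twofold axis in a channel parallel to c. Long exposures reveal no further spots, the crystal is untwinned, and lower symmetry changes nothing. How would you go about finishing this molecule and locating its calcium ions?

You are looking at that molecule and its symmetry mate together, so ordinary peak picking could give an ion to the wrong one. I would separate them in an artificial cell.

1. Triple c, confirming that your operators still generate the ordered lattice. Put in three translated sets of the good molecules and one weak molecule where it avoids its mates. Set all occupancies to 1.
2. Run REINDEX with (h, k, 3l). Completeness will drop to a third.
3. Keep your free-R assignments and add flags for every missing reflection. This is essential, because REFMAC5 then fills those terms from the model and the densities come apart.
4. Build in Coot near 1.5σ. Each round, recopy the ordered molecules from one corrected set and refine with NCS restraints. Difference peaks repeat with the old cell, so assign calcium by coordination geometry.
5. Return to the measured cell, delete duplicates, give the weak molecule and its solvent occupancy 0.33, and refine once for deposition.

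This approach has had little testing, and its maps look deceptively good. Check rotamers throughout, and inspect R-free and the difference map at the end.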